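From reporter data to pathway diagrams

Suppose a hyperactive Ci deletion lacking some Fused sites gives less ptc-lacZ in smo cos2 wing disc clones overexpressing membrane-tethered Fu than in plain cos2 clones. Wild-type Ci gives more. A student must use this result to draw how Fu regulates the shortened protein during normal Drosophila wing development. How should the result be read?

The usual first move is to draw an inhibitory arrow. However, a deletion can lose activity in this assay and still respond strongly to Fu when Cos2 is present. The reason for the loss is unknown, and these clones also differ in smo.

Test the deletion and wild type in smo clones that retain Cos2, with and without activated Fu. Then compare their anterior-posterior borders in normal and kinase-inactive fu^(mH63) discs. If Fu raises the deletion above its own baseline with Cos2 present, or increases its border activity, draw an activating arrow.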